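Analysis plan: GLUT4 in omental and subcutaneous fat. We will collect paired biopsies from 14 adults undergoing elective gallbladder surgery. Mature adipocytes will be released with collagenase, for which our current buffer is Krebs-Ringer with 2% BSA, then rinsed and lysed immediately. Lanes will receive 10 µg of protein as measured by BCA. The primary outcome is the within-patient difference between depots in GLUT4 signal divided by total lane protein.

We will omit BSA from all isolation buffers, including the collagenase solution. Rinsing is insufficient because albumin can persist through three additional washes. BCA and the membrane stain would count it as adipocyte protein, lowering normalized GLUT4, and nonspecific antibody binding at 60–65 kDa could be confused with GLUT4 near 54 kDa.

Omitting BSA is not expected to reduce yield noticeably, but the evidence is limited. Before enrollment, we will divide one biopsy, isolate cells with and without BSA, compare recovery, and probe both lysates for BSA.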